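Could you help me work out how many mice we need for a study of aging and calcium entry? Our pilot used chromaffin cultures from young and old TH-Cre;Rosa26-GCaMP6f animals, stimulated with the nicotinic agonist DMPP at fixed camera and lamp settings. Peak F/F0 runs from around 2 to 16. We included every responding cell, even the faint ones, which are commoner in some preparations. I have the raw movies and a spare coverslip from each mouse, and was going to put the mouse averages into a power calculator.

A calculation from those averages could size your study to detect a labeling difference. TH-Cre can give uneven expression even from Rosa26, and very faint cells can show ratios several times smaller despite normal kinetics. Their changing share would distort both the age effect and the variance between mice.

The suspected mechanism is cellular autofluorescence, A, which survives background subtraction. With resting indicator signal G and true fold change R, you measure 1 + (R − 1) × G/(G + A). Expression drops out only when G is much larger than A.

Here is the order I would work in.

1. Return to the movies and graph peak F/F0 against background-subtracted baseline, marking each cell's mouse and age. This is the most important check.
2. Measure time to peak, half-width, noise and bleaching. Faint, noisy, fading cells with normal timing point toward little indicator. Bright cells with low ratios point toward high resting calcium. If baselines match or timing differs, pursue physiology.
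3. Stain the spare coverslips for GFP and tyrosine hydroxylase. Image reporter-negative cells of both ages to estimate A. An ionomycin F0/Fmax would carry autofluorescence bias too.
4. Apply one baseline brightness boundary to both ages. Tabulate counts, amplitudes and kinetics separately for high and low basal GCaMP fluorescence, without treating low ratios in faint cells as reduced entry.
5. Estimate the variance from each mouse's mean among bright cells, and calculate animal numbers for the smallest effect you care about.
6. Before breeding, examine Sox10-Cre labeling in several animals. It generally covers chromaffin cells far more evenly, though you must distinguish glia in tissue. If you switch, estimate the variance again.

The evidence behind this reading is slim, and the mechanism has not been tested directly, so let your staining and negative cells guide the decision.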